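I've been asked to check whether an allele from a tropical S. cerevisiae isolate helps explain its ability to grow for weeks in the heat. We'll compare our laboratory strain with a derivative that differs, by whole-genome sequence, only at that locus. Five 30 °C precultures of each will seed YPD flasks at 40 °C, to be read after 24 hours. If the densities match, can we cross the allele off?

The usual objection would be stray mutations from strain construction, but the sequencing covers that.

I'm more bothered that the measurement begins the moment the conditions change. What an organism built earlier can go on serving it, concealing what its genes would provide under the new regime. Mice reared with vitamin A keep much of a vitamin-induced protein in their brain vessels for weeks after the responsible receptor is deleted, possibly because old protein lingers. The receptor looks less important than it is.

Our equivalent of that early diet is the night at 30 °C. Both strains may at first run on enzymes and lipids made there, although that explanation is untested. Whatever the reason, a real heat advantage can go undetected for the first day or two. Matching densities would show only that I can't detect a benefit in the first batch, and we could discard the very allele we're seeking.

So I'll keep five separate lineages per strain at 40 °C, in 20 mL of YPD. Every 24 hours I'll record OD600 and restart each at 0.1 in fresh medium. I'll plan seven passages, continuing if either strain is still drifting. Once both are steady, I'll compare the lineages' means over the last three passages by Welch's t-test, and judge the allele on that.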